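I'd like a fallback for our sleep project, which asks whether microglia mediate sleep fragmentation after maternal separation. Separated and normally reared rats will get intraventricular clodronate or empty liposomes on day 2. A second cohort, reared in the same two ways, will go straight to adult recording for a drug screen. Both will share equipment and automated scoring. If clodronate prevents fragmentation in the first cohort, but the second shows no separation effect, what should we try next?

It would be natural to suspect inconsistent sleep staging, but your equipment and scoring are common to both. The cohorts do differ in whether the controls were dosed as infants. A handling step or vehicle can be an unnoticed ingredient of a phenotype if it acts on the cells that the stress also affects. The phenotype then vanishes when someone leaves that step out.

Your first cohort's controls will have had neonatal anesthesia, a brain injection and a load of lipid for their microglia to engulf. If separation fragments sleep only with that help, the second cohort would be giving the true answer about separation alone. You could discard it as a failed replication and keep the misleading rescue.

Liposomes with no drug in them can change the microglia of newborn rats, so clodronate may be preventing a disturbance that dosing helped cause. Support for the cellular change is limited, and for sleep this is just a suspicion, since ordinary cohort variation could also explain the mismatch. Your next experiment should therefore put uninjected, saline, empty-liposome and clodronate groups in a single cohort, each under both rearing conditions. Compare the separation effects directly, by sex, with confidence intervals. Fragmentation only after empty liposomes would implicate the vehicle, while fragmentation after saline too, but not in uninjected rats, would implicate the procedure. Return to your original interpretation if all three controls show it about equally and clodronate reduces it.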